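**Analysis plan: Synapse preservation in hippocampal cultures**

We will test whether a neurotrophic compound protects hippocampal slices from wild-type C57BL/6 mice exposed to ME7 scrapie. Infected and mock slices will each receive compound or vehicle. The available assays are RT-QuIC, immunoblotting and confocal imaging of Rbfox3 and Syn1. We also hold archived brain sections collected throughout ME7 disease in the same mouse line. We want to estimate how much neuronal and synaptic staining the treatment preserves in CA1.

Neuron loss in prion-infected wild-type slices can trail prion accumulation by months, roughly following the disease in the animal. A harvest chosen for high prion load, or by doubling the six weeks used for overexpressing tissue, may therefore precede any damage. CD1 cerebellar slices with RML call for comparisons on days 140–168, but that estimate is thinly supported and does not transfer to our strain or region.

1. We will date CA1 synaptic and neuronal loss from our archived sections. This will be only a starting estimate, because slices sometimes run slower than animals.

2. A pilot will sample untreated infected slices and age-matched mocks every 28 days, through and beyond that date. It will also establish whether our hippocampal cultures survive long enough.

3. We will fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), with time t, maximum M, rate constant k and midpoint h. The plateau date will be h + ln(19)/k, at 95% of M. We will cross-check against protease-resistant prion protein, which can diverge from seeding activity late in culture.

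4. The pilot will continue at least nine to ten weeks past the plateau, a provisional allowance borrowed from cerebellum. Groups that still overlap near the plateau will not be grounds for stopping.

5. We will fix the primary harvest at a time when the pilot shows clear loss, and place most replicates there and at the preceding harvest. We will prepare a backup batch and budget 3 mL of dosed medium per insert per week, or 72 mL for 24 weeks, plus overage.

6. Outcomes will be Rbfox3 and Syn1 stained area in CA1 projections, averaged over three fields per slice. Glial markers will not guide timing, since culture alone may activate glia.

7. We will estimate protection only if infected vehicle slices have lost signal against age-matched mocks. Otherwise, we will report the experiment as inconclusive.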